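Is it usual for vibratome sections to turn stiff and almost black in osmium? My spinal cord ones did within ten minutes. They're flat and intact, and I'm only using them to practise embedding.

Yes, that's normal. Osmium reacts with lipids, darkening and hardening the tissue, and spinal cord blackens especially fast because it is rich in myelin. Flat, intact sections are just what you want, so carry on.

1. Finish the full osmium time, typically 30 to 60 minutes in 1%, since the colour develops before fixation is complete.
2. The sections are now brittle, so change solutions in the same vial and lift them with a spatula or brush.
3. Keep them flat and covered with liquid throughout dehydration, as they crack if they dry.
4. After infiltration, cure them between Aclar sheets under a light weight at 60 °C for about 48 hours.

Next time, photograph the sections before osmium, while the landmarks are still easy to see.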